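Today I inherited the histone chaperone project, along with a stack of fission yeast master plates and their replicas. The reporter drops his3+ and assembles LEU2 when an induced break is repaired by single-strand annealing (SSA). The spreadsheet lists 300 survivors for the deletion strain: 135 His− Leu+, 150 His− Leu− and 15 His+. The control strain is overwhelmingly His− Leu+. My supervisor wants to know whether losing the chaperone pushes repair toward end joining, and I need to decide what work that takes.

The answer hangs on those 150 colonies, and all I know about them is that they didn't grow on two dropout plates. A colony can have the SSA product and still look Leu−. SSA could thus be 45% of survivors, or 95%, or anywhere between. More replica plating won't settle a systematic error, so I'm marking them unassigned and going to the DNA.

I'll recover 20 double negatives from each strain's nonselective masters, then amplify and sequence across the reporter. The unrepaired parent and a Leu+ survivor will be my controls. If LEU2 is whole and the intervening segment is gone, that's SSA. I won't write down end joining unless I can point to its junction, and an empty lane will stay unresolved.

Calling the SSA fraction of those tested f, I get (135 + 150f) / 300 for the mutant. The control needs its own f, and both totals need correcting for uninduced background. I'll put a binomial interval on f. Even if every clone is SSA, a sample of 20 leaves room for about a sixth of the class to be something else, so excluding a small rise in end joining would take more sequencing.

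SSA might also just be slow, which endpoint colonies can't show me. I'll sample at 0, 3, 6, 9, 12 and 24 hours and run qPCR over the rebuilt junction, normalizing each strain to its last point. I also need qPCR over the break site against an uncut locus. A chromatin mutant may cut sluggishly, and my normalization wouldn't remove the resulting delay.

My supervisor will get survival, timing and junction type separately. Should I find fewer survivors, late product and ordinary junctions, I'll describe SSA as inefficient or delayed and claim no switch.

Why an SSA clone would fail on the replica isn't known. I'll restreak any I confirm without leucine and leave them longer, as recovery would hint at lag or reversible silencing. There is little precedent to lean on, and if the sequences bear out the phenotypes, I'll use the spreadsheet as it is.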